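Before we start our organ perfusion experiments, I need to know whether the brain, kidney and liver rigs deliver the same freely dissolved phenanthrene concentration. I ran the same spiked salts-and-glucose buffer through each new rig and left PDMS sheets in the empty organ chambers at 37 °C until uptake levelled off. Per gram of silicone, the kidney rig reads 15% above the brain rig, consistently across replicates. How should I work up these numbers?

Divide each sheet's blank-corrected phenanthrene amount by its mass, then by the PDMS/water partition coefficient appropriate to your buffer at 37 °C. That gives the freely dissolved concentration.

Sheets that touch tissue absorb lipid in organ-dependent amounts, and each then needs correcting by its own weight gain. Yours met only salts, glucose and phenanthrene in new, empty chambers, so there was no lipid to absorb and no such correction applies. Compare the rigs directly, with confidence intervals from independent runs, and read a reproducible gap as a real difference in delivery.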